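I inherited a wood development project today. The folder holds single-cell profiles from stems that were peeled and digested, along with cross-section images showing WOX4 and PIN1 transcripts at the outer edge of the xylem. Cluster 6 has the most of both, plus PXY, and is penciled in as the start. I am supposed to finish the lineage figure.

I should anchor rays, vessels and fibers to full transcriptomes of microdissected cells before choosing any start. I'll correlate each cluster against those references, count enriched genes in common, and keep labels where the two agree. My trajectories will end there.

My reason is that few initials stay behind after peeling, so cluster 6 could be differentiating rays expressing the same markers. Those images would look equally convincing either way, because rays reach the xylem's edge. Not every lab finds this, so I'll let cluster 6's match to the ray reference decide.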